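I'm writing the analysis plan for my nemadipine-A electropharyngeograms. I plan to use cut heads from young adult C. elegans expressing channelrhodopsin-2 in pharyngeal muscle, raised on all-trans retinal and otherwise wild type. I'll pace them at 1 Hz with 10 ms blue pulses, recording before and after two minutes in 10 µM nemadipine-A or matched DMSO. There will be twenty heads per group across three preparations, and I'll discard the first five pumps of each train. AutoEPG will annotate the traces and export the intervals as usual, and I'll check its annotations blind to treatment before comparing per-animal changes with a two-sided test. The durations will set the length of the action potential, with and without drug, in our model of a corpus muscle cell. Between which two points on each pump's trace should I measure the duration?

An electropharyngeogram sums currents from the whole pharynx, and it roughly follows the rate of change of membrane voltage. The action potential therefore appears as a spike at each end of a fairly quiet stretch. The corpus and terminal bulb depolarise almost together, giving the large positive E spike, but they repolarise separately. The corpus goes first and produces the large negative R spike, while the terminal bulb follows with the smaller r. Since your model is a corpus cell, running the measurement out to r would add time that belongs to another muscle.

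At the front end, you might be tempted by light onset, because you know it exactly. But that includes the time channelrhodopsin takes to bring the muscle to threshold, which could itself change when you block L-type calcium channels. The small e spike is no better, since it reflects excitatory input ahead of the muscle's upstroke and may be absent when you drive the muscle directly.

I wouldn't worry much about the light holding the plateau up. A 10 ms pulse and its decaying current should be over well before a normal corpus repolarisation. Pacing at 1 Hz removes most of the dependence of duration on pump rate, dropping the first five pumps deals with settling, and your DMSO heads account for rundown over the two minutes.

The drug could also affect which pumps you get to measure. If nemadipine shrinks the spikes, the software might miss the weakest events and leave you with durations from the least affected ones. However, you are already checking the annotations blind, and pacing tells you where each pump ought to be, so a missed one should be obvious. Comparing each head with itself also stops the best pumpers from dominating the result. I don't see a reason to add anything there.

So go ahead with the usual measurement, from the peak of E to the negative peak of R, which is the corpus repolarisation spike, also called R1. I'm confident that this E to R interval is the right estimate of action potential duration for your model, both with and without the drug.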